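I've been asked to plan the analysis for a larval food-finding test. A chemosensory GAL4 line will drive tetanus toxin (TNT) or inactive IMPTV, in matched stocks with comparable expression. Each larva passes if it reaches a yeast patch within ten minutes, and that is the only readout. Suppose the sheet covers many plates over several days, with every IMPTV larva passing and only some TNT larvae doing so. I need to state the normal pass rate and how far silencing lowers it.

My first thought is whether IMPTV can represent normal here. It doesn't always. Under R58F10-GAL4, IMPTV larvae are less attracted to dilute synthetic pheromones than larvae expressing neither toxin, although they do better than TNT larvae. In that setting I would need a non-expressing group, or I'd understate both normal behavior and the total deficit.

For that error to occur, though, the non-expressing animals must be able to score higher. On this sheet every IMPTV larva passes, across many plates and days. Nothing can beat 100%. Any burden from the protein, driver, insertion or background has left this readout at its maximum, so another genotype could not reveal a higher baseline. The ordinary two-group analysis will do.

First, I'll tabulate larvae tested and larvae passing for each plate, keeping genotype and day attached. I'll apply the same ten-minute cutoff throughout.

Second, I'll calculate each plate's pass fraction and average by genotype, giving I for IMPTV and T for TNT. Here I is 1.

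Third, I'll calculate I − T and express it in percentage points. Since the stocks have matched backgrounds and comparable expression, I can attribute that difference to synaptic block.

Fourth, I'll attach a confidence interval that respects the grouping of larvae on plates. For the control rate I'll use a method suitable for proportions at the boundary, because a perfect sample doesn't mean zero uncertainty.

Fifth, I'll plot the individual plates by day, so that readers can see whether the reduction is consistent.

My wording will stay with what is measured, which is arrival at the yeast within ten minutes. Speed of approach is a different quantity, and I'm not being asked about it. I'll go ahead with IMPTV as the reference, report its pass rate as normal for this test, and give I − T as the deficit.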